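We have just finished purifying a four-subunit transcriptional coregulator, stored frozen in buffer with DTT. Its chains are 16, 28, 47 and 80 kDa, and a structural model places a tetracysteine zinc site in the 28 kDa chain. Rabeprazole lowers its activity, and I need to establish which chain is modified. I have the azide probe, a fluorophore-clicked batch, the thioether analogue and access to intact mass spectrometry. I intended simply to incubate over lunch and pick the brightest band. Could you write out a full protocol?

The brightest band after lunch could be a chain that never reacted with the original probe. The adduct is a disulfide, so surface thiols and ligands freed by zinc loss can detach it or hand it to a neighbour. No later quench restores it. Label briefly in the continuous presence of N-ethylmaleimide (NEM), which caps those thiols while leaving most zinc-bound cysteines able to capture probe.

1. Thaw the complex on ice and desalt away the DTT. Adjust to 0.2 mg/mL in 50 mM Tris, 150 mM NaCl, pH 7.5, with no chelators.
2. Combine 10 µL with 10 µL of 40 mM NEM, newly made in that buffer. Hold at room temperature for only 10 minutes, since zinc's protection is incomplete.
3. Keep the NEM in and add 10 µL of 3 µM fluorescent probe, making 1 µM probe and roughly 13 mM NEM.
4. At 2.5 minutes, add non-reducing sample buffer. Run the gel, scan it and stain for total protein. If using the azide, add it at 2 µM final alongside NEM for 10 minutes, then perform copper-free click chemistry immediately.
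5. Repeat with 0, 1, 10 and 50 mM NEM, adopting the smallest amount that yields a sharp, selective band. The supporting evidence is slim, and an easily alkylated site or a free-cysteine target will not tolerate pretreatment.
6. Measure intact masses with and without NEM. Each chain's gain divided by 125 Da should approximate its count of non-coordinating cysteines. A higher number suggests that zinc ligands are being hit.
7. Confirm that signal disappears with the thioether analogue, with reduction after labelling, and with protein pretreated in 2.5 mM EDTA plus 1% SDS. Neither NEM nor EDTA alone is a negative control.
8. Verify the site with several single-ligand mutants, as one ligand may be unnecessary.

Use the result to identify the chain. This much NEM can destroy some sites, so it will not tell you the fraction occupied.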